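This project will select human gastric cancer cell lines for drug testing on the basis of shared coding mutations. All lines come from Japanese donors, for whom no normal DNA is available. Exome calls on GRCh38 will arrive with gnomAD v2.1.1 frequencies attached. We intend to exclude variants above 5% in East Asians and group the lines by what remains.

With no donor DNA, the grouping would depend on a gnomAD release that is not native to GRCh38. In tumor-only patient exomes, that annotation can miss very common alleles. We will treat this as a risk for cell lines, where it could create groups that share only an inherited polymorphism.

We will therefore normalize the calls and replace the supplied frequencies with v4.0 or later, recording unlisted alleles as unknown. A variant will be set aside if its East Asian or Japanese frequency exceeds 5% in gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese reference panel. Known somatic hotspots will be exempt. Excluded calls will stay in the file with a tag, because exclusion does not prove inheritance.

To learn whether the release matters in these lines, we will compare groupings under both annotations. Newly excluded variants that are quality-flagged, sparsely genotyped or common only in exomes will be reviewed as possible artifacts. Those that pass quality filters and are common in genomes or local normals will not be used to select lines.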